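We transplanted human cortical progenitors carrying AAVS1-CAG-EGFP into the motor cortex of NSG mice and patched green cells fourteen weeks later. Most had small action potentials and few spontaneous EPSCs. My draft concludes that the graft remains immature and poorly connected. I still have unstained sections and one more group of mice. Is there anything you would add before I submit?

I would look for human neurons that are no longer green. EGFP can switch off as progenitors become neurons, AAVS1 notwithstanding, so you may have skipped the most mature, connected cells. How often this happens is poorly documented. In your sections, identify STEM121/MAP2 double-positive cells blind to EGFP, then count those natively bright enough to patch. In the remaining mice, record nonfluorescent graft cells with a red fill and stain to prove they are human. Until then, restrict your conclusion to EGFP-positive cells and say that it may underestimate the graft's development.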